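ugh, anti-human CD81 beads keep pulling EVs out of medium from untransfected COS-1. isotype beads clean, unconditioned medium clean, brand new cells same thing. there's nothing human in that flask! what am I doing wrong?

You're probably doing nothing wrong. COS-1 cells come from African green monkey kidney, and their CD81 is so close to ours that common anti-human clones, including JS-81 and 5A6, recognize it. They release CD81-positive EVs without any transfection, so your controls are behaving just as they should for specific capture of monkey EVs.

Check your clone's datasheet for African green monkey or other primate reactivity. To confirm it, stain untransfected COS-1 with the same clone, or blot the bead eluate under nonreducing conditions, since most CD81 antibodies need the disulfides intact.

If you want only EVs carrying your transfected protein, give it an outward-facing FLAG or HA tag and capture on that, keeping untransfected medium as the negative. For CD81 itself, both termini are inside the vesicle, so the tag must go in an extracellular loop, and you should check that it still reaches the cell surface. Switching to anti-human CD9 or CD63 is likely to bring the same problem.

If you need untagged human CD81, move to CHO or a mouse line such as NIH 3T3, and test its conditioned medium on the beads first. If you just want to collect COS-1 EVs and measure your cargo, keep the beads you have and use the untransfected sample as your baseline.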